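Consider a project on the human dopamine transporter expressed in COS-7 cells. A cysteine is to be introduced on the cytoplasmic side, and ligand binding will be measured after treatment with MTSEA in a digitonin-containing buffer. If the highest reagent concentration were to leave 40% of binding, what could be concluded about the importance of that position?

Nothing follows until access has been checked. At Cys277 of rat SERT in HeLa cells, insufficient digitonin makes complete inhibition look partial by leaving transporter unmodified. The 25 μg/mL that works there may not suit this system.

Run MTSEA curves at the current digitonin dose and two higher ones, alongside the parent lacking the cysteine. Measure specific membrane binding, normalized to MTSEA-free cells at each dose. Choose the lowest dose giving maximal inhibition while preserving specific binding, and accept a partial effect only if inhibition levels off with both detergent and reagent.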